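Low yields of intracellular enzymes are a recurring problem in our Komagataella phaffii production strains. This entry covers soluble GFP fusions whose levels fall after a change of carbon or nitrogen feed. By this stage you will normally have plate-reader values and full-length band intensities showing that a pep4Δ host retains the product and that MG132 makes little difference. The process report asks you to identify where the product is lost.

Better yield in pep4Δ can justify using that host, but naming the compartment takes more evidence. Vacuolar proteolysis recycles amino acids, so disabling it might alter nutrient signaling and spare a product that never enters the vacuole. The evidence for such indirect rescue is limited and comes from Saccharomyces, and the mechanism is untested. Check your own strain, giving priority to steps 1 and 2.

1. Locate the retained product. Image both hosts before and after the feed change, using CMAC to outline vacuoles, and record vacuolar and cytoplasmic GFP separately. Product that is normally digested in the vacuole should build up there in pep4Δ.

2. Seek remnants in the PEP4 host. GFP withstands vacuolar proteases, so delivery should leave a fluorescent lumen and a roughly 27 kDa band. Calculate free GFP / (free GFP + intact fusion). Expect an increase after the feed change and a lower value in pep4Δ. Include an endocytosed GFP-tagged transporter so that a blank result is interpretable.

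3. Run extracts from each condition with and without phosphatase treatment. Less phosphorylation in pep4Δ suggests that the signal for degradation has changed.

4. Plot fluorescence per cell for independent cultures. Bulk readings can hide a mixture of rescued and unrescued cells.

5. Test MG132 on a known proteasome substrate, because poor uptake can mimic insensitivity. Follow the product after adding cycloheximide to pep4Δ cells on the new feed. Persistent decay suggests another route, which you should test by blocking both pathways. Keep untreated samples, as cycloheximide can activate TORC1.

Enter "vacuolar degradation" when the product accumulates in vacuoles and GFP release requires Pep4. For cytoplasmic product, enter "Loss depends on vacuolar protease function, possibly indirectly, and its site is unresolved." If you have only yields, record that either explanation remains possible.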